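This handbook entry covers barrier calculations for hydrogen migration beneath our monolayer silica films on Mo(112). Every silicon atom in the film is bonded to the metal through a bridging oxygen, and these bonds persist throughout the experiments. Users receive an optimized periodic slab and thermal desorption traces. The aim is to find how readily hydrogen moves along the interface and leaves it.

1. Check what holds the film. A weakly bound sheet of unknown lateral position needs both fully relaxed and laterally pinned pathways, because sliding can change barriers. Here the oxygen bridges establish the position, so one series is enough.
2. Relax the film, hydrogen and upper metal layers together, so that the bonds can flex.
3. Run nudged elastic bands for migration and escape, because endpoints alone miss the barriers.
4. Convert the free energy barriers into rate constants for a single kinetic model, which can then be tested against the traces.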